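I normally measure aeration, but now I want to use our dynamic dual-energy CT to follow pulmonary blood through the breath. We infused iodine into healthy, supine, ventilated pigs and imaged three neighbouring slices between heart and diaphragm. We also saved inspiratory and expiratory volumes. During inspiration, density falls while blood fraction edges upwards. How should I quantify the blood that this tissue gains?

Most people would begin by subtracting the expiratory map from the inspiratory map, but those maps contain different tissue. Pig lung at this level gets denser towards the hila, by around 3 HU/mm, and inspiration draws that tissue caudally into view. Your density fall is therefore probably conservative, and the small gain in blood may be an artefact.

Not every laboratory finds this gradient, so check yours. Remove large vessels and bronchi identically from all frames, since even a sliver shifts the mean. Fit inspiratory density against position across the simultaneous dynamic slices to get g, positive for a cranial rise. Fit blood fraction separately to get its own slope.

Next, obtain mean caudal displacement, d, by deformably registering expiration to inspiration at each PEEP. Inspect the alignment and each ventral-to-dorsal band.

For each quantity, subtract its slope times d from the inspiration-minus-expiration change. This is an unvalidated estimate, so also compare tracked tissue with the fixed plane in your volumes. If the rise in blood fraction disappears, do not claim a physiological gain.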